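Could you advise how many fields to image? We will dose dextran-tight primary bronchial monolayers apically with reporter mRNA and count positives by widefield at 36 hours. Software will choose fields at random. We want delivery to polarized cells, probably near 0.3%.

Selection bias is the usual worry, but random fields cover that. My concern is that everything in view will be assigned to one compartment, which then inherits its neighbours' signal. Likewise, protein inside tiny vesicles passes for free cytosolic protein when a spin leaves both in the supernatant.

Your sheets might carry unpolarized cells on top, which dextran cannot reveal. If those express, extra fields will merely sharpen an overestimate.

Book confocal time, stain nuclei, ZO-1 and E-cadherin, and use steps of 1 µm or less. In orthogonal views, count positives sharing the junctional belt separately from those above it. Aim for about 100 integrated positives, giving ±20% precision. That means roughly 33,000 cells at 0.3%, and more if many positives prove to be overlying. Airway sheets can also expel cells, so allow time for unexposed inserts, earlier samples and apical washes before calling the upper ones artifacts.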